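Error bars reflect only what was allowed to vary. Researchers who compare models of atomic forces can simulate one protein repeatedly and find a seemingly clear winner. But variation between proteins can exceed the gap between models, and no amount of repeating that protein will reveal it.

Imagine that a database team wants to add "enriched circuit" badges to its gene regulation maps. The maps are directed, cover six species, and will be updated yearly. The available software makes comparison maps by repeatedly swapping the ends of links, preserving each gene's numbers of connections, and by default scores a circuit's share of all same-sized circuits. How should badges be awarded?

Thousands of comparisons from one lineage may contain little variety, and so promise too much precision. One chain of swaps is the counterpart of one protein. If it explores only similar maps, an everyday circuit can look remarkable and earn an undeserved badge. Here, happily, the missing variation can be sought without new biological data.

Because even 10,000 swapped maps can give wildly different significance on another attempt, the team should require agreement across at least four independently seeded runs. Disagreement calls for more swaps, with the badge withheld if it persists. The default score also matters: a circuit's share and its number can yield opposite verdicts. The team should define the badge by one beforehand, and display both with their ranges across runs.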